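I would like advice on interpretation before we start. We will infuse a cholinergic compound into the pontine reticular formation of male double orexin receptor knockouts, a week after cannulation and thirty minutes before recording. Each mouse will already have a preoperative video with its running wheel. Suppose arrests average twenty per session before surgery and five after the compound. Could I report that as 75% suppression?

You could not, because those numbers do not even tell you the direction of the drug's effect. In this preparation, the cannula and a vehicle infusion can together remove nearly all arrests. Why they do so is unresolved. If vehicle left one arrest per session, your five would be a fivefold increase. If it left five, the compound would have done nothing.

Before fixing the cohort size, follow four to six mice with dependable arrests through three stages: unoperated, recovered but not infused, and infused with vehicle. Aim for two recordings per stage, and score wheel use as well. Use the vehicle counts for your power calculation.

Then give each implanted mouse compound and vehicle in random order, four or five days apart, with identical volume and timing. A very low vehicle rate can still reveal a large increase or its blockade, but suppression would need another route, such as intraperitoneal dosing.

Claim suppression only if the compound brings arrests below the same animals' vehicle counts.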